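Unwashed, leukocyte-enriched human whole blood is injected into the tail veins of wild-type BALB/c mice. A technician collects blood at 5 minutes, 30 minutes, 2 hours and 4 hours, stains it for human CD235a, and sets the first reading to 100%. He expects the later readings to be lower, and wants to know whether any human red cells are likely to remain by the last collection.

Check the recipient strain before predicting anything, because it decides this case.

Question 1. When would expecting lower readings be a mistake?

Answer. It would be a mistake if this product went into immunodeficient NSG mice. In those animals, part of the dose is held outside the circulation by 5 minutes and seems to be released later. The reference reading falls at a low point, so red cell values tend to exceed 100% during the following 2–4 hours.

Question 2. Does that reasoning apply to these recipients?

Answer. It does not. Wild-type mice rapidly lyse human red cells, and destroyed cells cannot come back. The technician is right to expect a steep fall, with few or none left at 4 hours.

Question 3. How should he present the measurements?

Answer. He should go ahead and divide each frequency by the same animal's first reading, then multiply by 100. Raw frequencies belong beside those percentages, since lysis may leave very few cells even at 5 minutes. The decline can be read as clearance.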